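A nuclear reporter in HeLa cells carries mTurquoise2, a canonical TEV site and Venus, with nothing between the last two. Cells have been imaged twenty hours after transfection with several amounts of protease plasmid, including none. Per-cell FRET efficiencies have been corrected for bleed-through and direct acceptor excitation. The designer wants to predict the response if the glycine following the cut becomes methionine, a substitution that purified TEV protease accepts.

Let intact reporters transfer energy with efficiency E₀, while cut ones transfer essentially none. If a fraction u of donors remains linked, E = uE₀. Thus R = E/E₀ estimates the uncut fraction.

First-order cleavage gives R = exp(−kt). Multiplying the rate by f therefore leaves exp(−fkt) = R^f.

A substitution is harmless only if fkt remains large. Beside a folded domain, however, even the glycine site can be mostly uncut overnight, meaning kt is below one. An R that still falls with protease dose signals unfinished cleavage. Taking f as very roughly 0.1 for methionine, an R of one half becomes more than 0.9, and the response nearly vanishes.

The useful move is therefore to raise k. Retain glycine and insert a charged spacer of about ten residues before Venus, which probably improves access and can also preserve released Venus. At a shared subsaturating dose, look for R near zero, little scatter and a calibrated donor-to-acceptor ratio near one.

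The value of f is poorly established, so check it at matched doses using f = ln R(variant)/ln R(glycine).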